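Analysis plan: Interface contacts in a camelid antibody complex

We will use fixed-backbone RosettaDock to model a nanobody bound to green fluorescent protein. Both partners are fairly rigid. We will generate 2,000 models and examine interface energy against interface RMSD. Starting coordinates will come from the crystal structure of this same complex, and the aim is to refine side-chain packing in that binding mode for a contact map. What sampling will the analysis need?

Local refinement will be sufficient. A stronger global search is needed when a native's victory over random-start decoys is used to validate an energy function, because deeper false funnels may have gone unsampled. Here the crystal structure supplies the binding mode and we are only refining it, so distant basins have no bearing on the result.

We will refine all 2,000 models with identical settings, retain those that stay near the crystal pose, and rank them by interface energy. We will then build the contact map from the lowest-energy models.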